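Schwann cells, which wrap the nerves of the mouse tongue, contain Aldh1l1. A gene-deletion system controlled by that gene, and known for targeting the brain's astrocytes, can therefore act in tongue nerves too. Effects arising there may be attributed to the wrong cells.

Similarly, the marker O4 ordinarily identifies the brain's myelin-forming lineage. Yet when cells from rat fat are reprogrammed, the factor Sox10 alone turns it on without fully converting them, so O4 counts flatter incomplete recipes. Both labels lose their exclusiveness away from home.

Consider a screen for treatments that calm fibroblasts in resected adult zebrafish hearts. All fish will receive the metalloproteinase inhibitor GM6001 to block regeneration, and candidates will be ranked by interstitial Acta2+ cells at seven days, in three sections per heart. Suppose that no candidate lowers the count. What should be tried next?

The ranking rests on one borrowed label, and in a new species other cells may carry it and be counted. Acta2 owes its reputation to mammalian hearts, as Aldh1l1 does to brain. In these fish, the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter. There is also a failure that neither comparison predicts: after resection, fibroblasts induce postnb and fn1a/b without detectably inducing acta2. A useful candidate could thus leave the count untouched and be discarded.

Before raising doses, replace the readout, because Acta2 counts do not measure fibroblast activation in this model. Retest in col1a2 or tcf21 reporter fish, adding the endothelial marker fli1a, since the heart's lining also transcribes col1a2. Compare uninjured, vehicle and treated hearts at three and seven days. Rank candidates by fibroblast abundance and by postnb and fn1a/b within fibroblasts. Report the original counts as interstitial Acta2+ cells of undetermined identity, avoiding even "myofibroblast-like".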